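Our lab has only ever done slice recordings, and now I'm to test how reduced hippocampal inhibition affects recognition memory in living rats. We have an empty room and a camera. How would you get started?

Get object recognition working in unoperated rats first, and apply now for animal approval and surgical training.

You need a matt arena about 60 to 80 cm square, dim, even light, wall cues, an overhead camera and heavy, washable objects in triplicate. Handle about twelve rats for a week and habituate them for three days. Try a five minute sample and three minute test, twenty minutes apart, counterbalancing objects and scoring blind. Add object location, which depends more reliably on the hippocampus.

Once preference is consistent, implant bilateral cannulae and compare saline with picrotoxin within rats, piloting upwards from 50 to at most 150 ng in 0.5 µl per side. Ventrally, even 100 ng can cause seizure signs and reduce sample exploration, either of which could mimic forgetting. Tolerability varies, so watch for wet dog shakes and twitching from infusion through testing, lower the dose if they appear, and compare sampling between treatments. Use your recording skills to check for epileptiform activity. Choose chemogenetics instead if your question concerns a particular interneuron class.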